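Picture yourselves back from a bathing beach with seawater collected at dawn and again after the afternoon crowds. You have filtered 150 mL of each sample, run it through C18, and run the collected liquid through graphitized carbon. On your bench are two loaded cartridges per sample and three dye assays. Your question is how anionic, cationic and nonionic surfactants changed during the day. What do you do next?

Most people would combine the eluates to collect all the signal, and in doing so they would remix substances that spoil each other's assays. Your C18 mainly caught anionics, your carbon mainly caught cationics, and both caught nonionics. Put them together, and anionics can hide the cationics completely. An afternoon rise in shampoo residue might look like a fall in cationics. Cationics, for their part, exaggerate the cobalt thiocyanate reading for nonionics.

So keep two vials. Elute each cartridge with 8 mL of acetonitrile, dry under nitrogen, and redissolve in a measured 4 mL of ultrapure water. Run all three assays on both, because the sorting is imperfect. Subtract each cartridge's blank, divide by the slope, and allow for extra dilution. Now you may add: each class is (C₁V₁ + C₂V₂)/V_sample, where C and V are extract concentrations and volumes.

We know these effects from only a handful of compounds. Check for leftover masking by spiking replicate extracts with cationic standard, measure recovery with a mixed saltwater standard, and expect your cationic figures to run low.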